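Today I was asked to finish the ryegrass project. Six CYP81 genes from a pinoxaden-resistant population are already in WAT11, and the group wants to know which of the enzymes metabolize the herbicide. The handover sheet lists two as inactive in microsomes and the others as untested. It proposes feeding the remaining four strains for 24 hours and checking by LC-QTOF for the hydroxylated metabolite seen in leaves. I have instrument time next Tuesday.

The target mass needs changing before anything else. The leaf metabolite is a primary alcohol formed at an aryl methyl, and after 24 hours in yeast I should expect the carboxylic acid, possibly with no alcohol left. I am tempted to trust the host's aldehyde reductases, but they only return material to a pool that acid formation keeps emptying.

I also want all six strains in the experiment, since an enzyme that is silent in microsomes may work in cells.

I will grow triplicates with empty-vector controls and analyze the medium. Pinoxaden loses its ester, so my starting ion is [M+H]+ 317.186. I will extract 347.160 for the acid first, followed by 333.181 for the alcohol and 331.165 for the aldehyde. Any acid must exceed the control and be confirmed by fragments or a standard.

Parallel cultures will get tralkoxydim to show that each enzyme functions. The pinoxaden acid peak could be a few times to hundreds of times smaller than hydroxy-tralkoxydim, so I will inspect the traces by eye.

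Any strain with no pinoxaden product needs a microsomal result too, even if it oxidizes tralkoxydim well. I will write "inactive" only when both assays are blank. Where they conflict, I will repeat them at the same dose and measure uptake.

The acid prediction has a narrow basis, and it is unsettled whether the P450 or yeast dehydrogenases do the later steps. I will therefore take aliquots at 1, 3 and 6 hours to look for passing alcohol, and feed the alcohol to empty-vector yeast to see whether acid appears.

My report will treat P450-dependent acid as support for the initial hydroxylation, with no claim that it is the main product in ryegrass. If the group wants specific activities, I will need microsomes with measured P450 content.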